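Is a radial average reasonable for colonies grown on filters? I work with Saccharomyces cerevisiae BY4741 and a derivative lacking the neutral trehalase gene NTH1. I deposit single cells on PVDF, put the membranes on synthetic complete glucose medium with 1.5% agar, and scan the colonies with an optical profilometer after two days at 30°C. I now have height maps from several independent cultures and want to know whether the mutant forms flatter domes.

The standard approach is to average height in rings around each colony's center, and its weakness is that it smears out shape when colonies are asymmetric. That matters with motile E. coli, which can move on a membrane despite the hard agar below. For those cells, a parent lacking the flagellin gene fliC is the way to obtain symmetric, consistent colonies.

You are growing budding yeast, which has no flagella and does not swim. That source of distortion is absent, so keep your strains and analyze the maps you have.

1. Confirm that the colonies being compared had the same age, medium and agar volume. Exclude merged colonies and those touching the filter edge, applying the same rule to both strains.
2. Fit a plane to the bare membrane around each colony and subtract it, so that heights start from zero.
3. Outline the footprint using one consistent threshold, and take its centroid as the center.
4. Look at a few profiles in different directions. This ordinary quality check catches dust, missing data and a misplaced center.
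5. Divide the footprint into rings of equal width and take the mean height in each. This gives the profile h(r).
6. Record the central height and the diameter. Calculate local slope as [h(r + Δr) − h(r − Δr)]/(2Δr), where Δr is the ring width, using identical smoothing throughout.
7. Average the colonies from each culture, then overlay the culture means. Estimate the difference between strains and its confidence interval with cultures as your replicates.

A lower ratio of height to diameter would support your idea of a flatter dome. Look at the slopes too, because two colonies can share a height and width while curving differently between the summit and the rim. If a difference repeats across cultures, you can report it as a shape difference between the strains.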